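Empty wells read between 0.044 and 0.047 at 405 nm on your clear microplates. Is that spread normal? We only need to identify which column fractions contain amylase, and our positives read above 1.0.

Yes, that is normal. Empty clear plates typically read around 0.04 to 0.05 at 405 nm, and a spread of 0.003 is negligible beside positives above 1.0, so go ahead and screen your fractions.

Use a well containing substrate and column buffer as your blank. If you want to locate the peak for pooling, dilute the strongest fractions about tenfold and assay them again, since very active fractions can all plateau at a similar reading.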